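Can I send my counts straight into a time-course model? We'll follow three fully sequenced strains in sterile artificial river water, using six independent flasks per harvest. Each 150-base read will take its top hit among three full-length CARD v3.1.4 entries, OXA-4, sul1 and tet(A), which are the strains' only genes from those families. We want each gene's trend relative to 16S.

Pseudoreplication is the standard objection, but you have independent flasks at every harvest.

Best-hit counting can also distort a model's input by spreading one gene over several rows. That requires references which share sequence. The whole release has them: OXA-33 and OXA-140 are partial copies of OXA-4, so their hits normally need tracing to that allele and confirming by assembly. Your search, though, offers just three unrelated, complete genes, already identified from the genomes. An OXA-4 read has no rival entry to go to.

Use the counts as they come. Fit each gene with a negative binomial model, with time as the predictor and log 16S reads as the offset. For plots, use (gene reads / gene length) / (16S reads / 16S length).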